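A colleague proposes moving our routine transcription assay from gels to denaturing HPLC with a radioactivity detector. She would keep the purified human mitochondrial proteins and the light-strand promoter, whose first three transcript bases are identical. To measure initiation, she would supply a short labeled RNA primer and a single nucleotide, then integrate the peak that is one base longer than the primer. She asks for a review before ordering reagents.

Most people would try a dinucleotide first. With these proteins at this promoter, however, it slips when given only the repeated nucleotide, so a single peak would miss the longer products. Given only the +4 nucleotide, it becomes a dead-end trimer. Starting with that trimer, which spans +2 to +4, gives poor priming. These problems arise in the tube, whatever the detector.

The trimer matching +1 to +3 primes efficiently and specifically here, despite its identical bases. She should label its 5′ phosphate, supply the +4 nucleotide, and integrate the four-base product.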